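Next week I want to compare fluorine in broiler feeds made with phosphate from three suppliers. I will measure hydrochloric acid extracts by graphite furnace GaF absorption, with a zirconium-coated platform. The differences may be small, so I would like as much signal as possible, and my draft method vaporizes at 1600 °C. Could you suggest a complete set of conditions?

The change that counts is dropping vaporization to about 1300 °C. Signal is greatest near 1200 °C, so you sacrifice nothing. At 1600 °C, differences in minerals could more easily pass for differences in fluorine. In simple solutions holding 0.1 mg/L fluoride, that heat turns 200 mg/L calcium from a negligible influence into a shortfall of roughly 20%. It also raises the overestimate from phosphate alone, at 400 mg/L phosphorus, from about a fifth to about half.

First heat gallium and palladium–zirconium modifier on your platform to 1100 °C. Once it is cool, introduce the extract with extra gallium and sodium acetate, pyrolyze at 500 °C, and vaporize.

Acid suppression and some phosphate bias outlast the temperature change. Aim for about 0.1 mg/L fluoride when diluting, and give each feed its own standard addition series to account for sensitivity differences. Because that leaves spectral overlap uncorrected, review the region around 211.248 nm as well. Measure all three suppliers' feeds at 1300 °C.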